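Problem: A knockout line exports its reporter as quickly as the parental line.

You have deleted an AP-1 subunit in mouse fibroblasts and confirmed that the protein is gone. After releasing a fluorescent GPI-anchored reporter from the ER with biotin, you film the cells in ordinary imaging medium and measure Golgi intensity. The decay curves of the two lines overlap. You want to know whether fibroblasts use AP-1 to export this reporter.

Possible cause: When sorting fails, tubules pulled out along microtubules can still drain the Golgi, apparently without separating cargoes. Fluorescence then falls on schedule despite the defect.

Remedy:

1. Image both lines with and without 10 µM nocodazole, added four hours before release and maintained throughout. This is the decisive comparison. Confirm that the stacks scatter and that parental cells still export.
2. Record for two hours, masking every stack with a Golgi marker. Measure arrival separately, since late arrival can resemble slow exit.
3. Fit the decline from the peak to F(t) = A·exp(−t/τ) + C. If nothing declines, report the fraction retained.
4. Calculate τ(knockout)/τ(parental) for each microtubule condition across independent experiments. A larger ratio in nocodazole suggests a bypass. A hidden defect might turn a ratio near one into nearly two.
5. With microtubules intact, look for excess tubules and co-release a normally separate cargo, such as the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest failed sorting.
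6. Locate retained reporter using Rab11 and high-resolution imaging. Attached recycling endosomes can lie within the mask, and AP-1 loss appears to impair their detachment.
7. To test BIG1/2 as well, use cells carrying GBF1-M832L to prevent Golgi collapse. Add 10 µM brefeldin A at release, with cycloheximide present. Wash it out of one arm after 60 minutes and fit recovery from the post-washout peak. Corroborate by knockdown, expecting a delay rather than a block.

Nocodazole is nonphysiological, so a defect under it establishes a role in microtubule-independent export without measuring AP-1's share of normal traffic. The evidence comes mainly from HeLa cells, and little of it concerns cargo mixing, so check both the kinetics and the carriers in your fibroblasts before assuming that they behave alike.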